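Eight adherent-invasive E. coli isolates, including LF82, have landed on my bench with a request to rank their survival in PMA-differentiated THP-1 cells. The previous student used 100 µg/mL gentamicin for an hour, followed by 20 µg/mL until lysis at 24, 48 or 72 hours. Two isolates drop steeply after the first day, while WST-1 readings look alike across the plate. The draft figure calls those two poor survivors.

Each of these colonies came from a bacterium that was both alive and still inside an attached cell at lysis. Any that emerged alive earlier were killed by the maintenance gentamicin. Losing a tenth every two hours that way, compared with a hundredth, would open a roughly threefold gap in a day. Even WST-1 readings this uniform leave room for individual dying macrophages to throw bacteria out.

Before accepting the figure, I need the supernatants on agar. I will set up dedicated wells for baseline and all three harvests. Baseline wells get washed, lysed and plated after the high dose, giving L0. The others stay at 20 µg/mL until hour 22, 46 or 70. Then they get two washes, with the second plated as a carryover control, and two hours in medium without antibiotic. I must save all that medium before touching the monolayer. Plating it, after pelleting if necessary, gives S per well, and lysing the cells beneath gives L.

Is two hours short enough? LF82 can resume division sooner on a rich surface, although that may not hold after natural release into culture medium. A flat optical density trace would prove little at these numbers. Ahead of the main run, I will take supernatant for all eight isolates, free it of macrophages, and plate it every 20 minutes during incubation. Any increase means a shorter window, with detection rechecked.

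The new figure will rank retention (L/L0), with panels for release fraction (S/(S+L)) and total viable recovery ((S+L)/L0). If the two suspect isolates release little throughout, clearance is a fair reading. If they release a lot, "poor survivors" comes off, and I will try live imaging to separate ejection from detached cells. Their staying last after I add S would settle nothing, since S omits everything lost before the window. Nor will I claim that release explains the whole gap, which nobody should assume from so few windows.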